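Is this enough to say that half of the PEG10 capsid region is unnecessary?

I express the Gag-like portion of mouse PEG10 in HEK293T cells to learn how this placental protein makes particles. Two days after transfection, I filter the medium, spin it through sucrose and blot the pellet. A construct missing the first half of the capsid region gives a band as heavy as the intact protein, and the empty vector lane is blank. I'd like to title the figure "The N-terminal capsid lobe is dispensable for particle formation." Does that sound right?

That title could be the opposite of the truth. A protein that cannot assemble properly can still give a heavy pellet band, even on a Coomassie gel, without making any recognizable particles. It probably leaves as aggregates on vesicles or membrane scraps, which pass the filter and sediment. You need electron microscopy to establish that particles exist.

1. Transfect intact PEG10, the deletion and empty vector side by side in the cells your claim concerns.

2. Blot lysates and pellets with the same antibody, checking that its epitope survives the deletion. Calculate 100 × (deletion pellet/lysate) / (intact pellet/lysate), and label it "release of pelletable PEG10."

3. Most importantly, fix the producer cells at harvest for thin sections, however normal that number looks. Search the plasma membrane, cytoplasm and extracellular space in independent transfections. Use the intact protein to learn what a particle looks like and empty vector to learn the background.

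4. Read the images with the blot. A band plus spherical buds and free particles supports your title. A band plus only broad, dense membrane patches suggests faulty assembly. Little or no band suggests a scission defect if particles are tethered, or a targeting defect if they are intracellular. Expression with neither band nor structures suggests early assembly failure.

5. If the two disagree, image the pellet, since sections can miss scarce or irregular particles. Protease protection won't decide it, because vesicles also shield their contents.

For now, write that the deletion is released in pelletable form and that particle formation is undetermined. If you find only abnormal structures, the lobe is needed for recognizable particles under your conditions, although misfolding could be the reason.

The evidence for this false positive is limited and comes from HIV-1 Gag. Your images will show whether it applies to PEG10.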